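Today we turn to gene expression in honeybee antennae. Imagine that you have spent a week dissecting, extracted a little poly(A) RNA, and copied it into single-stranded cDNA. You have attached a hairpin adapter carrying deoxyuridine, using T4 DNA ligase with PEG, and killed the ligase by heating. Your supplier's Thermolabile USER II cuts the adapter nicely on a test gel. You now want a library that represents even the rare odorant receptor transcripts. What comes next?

Most of us would pipette the enzyme straight in to spare material, but that leaves about nine in ten ligated hairpins closed and poorly amplifiable. Cutting free adapter tells you little about a completed, heated ligation. So purify first, on a silica column that retains short single strands, and digest in fresh CutSmart for 15 minutes at 37°C. You lose around a tenth and open most of the remainder, especially with deoxyuridine in the stem. Trace samples may lose more, so check recovery using an oligonucleotide of your product's size.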